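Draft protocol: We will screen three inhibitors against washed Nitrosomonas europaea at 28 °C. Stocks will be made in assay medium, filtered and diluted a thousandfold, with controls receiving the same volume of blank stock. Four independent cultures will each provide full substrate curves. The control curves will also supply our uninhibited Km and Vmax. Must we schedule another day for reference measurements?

Comments: Giving a vehicle control this second job is risky if the vehicle does something itself. A nature video used as a psychological control, for instance, can induce some of the detachment under study and so mask it. With ammonia oxidizers, 0.1% DMSO can lower both apparent constants by 10% to a third despite normal growth, seemingly more in Nitrosospira multiformis. Evidence is mixed, so DMSO users should check against solvent-free curves.

That problem requires an added solvent. Your blank stock is simply assay medium, so your controls are already solvent-free, and no further day is needed.

1. Run the controls alongside the inhibitors, reaching saturation at constant pH.
2. Fit each culture's curve separately.
3. Report the control means as uninhibited values, with confidence intervals across cultures.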